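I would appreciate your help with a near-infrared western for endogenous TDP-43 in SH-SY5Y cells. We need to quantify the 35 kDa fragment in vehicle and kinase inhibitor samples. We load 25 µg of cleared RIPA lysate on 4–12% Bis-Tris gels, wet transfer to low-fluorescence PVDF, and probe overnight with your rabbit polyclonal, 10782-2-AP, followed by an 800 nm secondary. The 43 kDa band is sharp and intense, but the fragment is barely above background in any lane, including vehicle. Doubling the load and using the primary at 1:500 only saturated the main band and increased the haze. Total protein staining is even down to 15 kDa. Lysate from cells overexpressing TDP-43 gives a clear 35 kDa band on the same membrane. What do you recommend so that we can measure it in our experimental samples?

I'd first switch to the mouse monoclonal Abcam ab57105, at 1:1,000 overnight at 4°C with an 800 nm anti-mouse secondary. 10782-2-AP can detect full-length protein yet miss the scarce endogenous fragment, and your overexpression control only shows that it detects an abundant one. This varies between labs, so compare both antibodies on your vehicle lysate.

Return to 25 µg, run the gel further and quantify each band where it is unsaturated. Confirm linearity with a dilution series and normalise to total protein. Include cells treated with 1 µM staurosporine for 3 to 6 hours as an endogenous positive control.

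If it's still faint, try an HRP secondary at 1:50,000 to 1:100,000 with SuperSignal West Femto, covering the 43 kDa band for long exposures and measuring it separately.

You may also be discarding the fragment in the RIPA-insoluble pellet. Wash the pellet, sonicate it in 7 M urea, 2 M thiourea and 4% CHAPS at a fifth of the lysis volume, and run it unboiled beside the supernatant.

Failing that, immunoprecipitate from 0.5 to 1 mg of lysate and use a conformation-specific secondary. If only staurosporine produces the band with either antibody, basal cleavage is too low to measure a decrease, and you'll need to test the inhibitor under stress.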